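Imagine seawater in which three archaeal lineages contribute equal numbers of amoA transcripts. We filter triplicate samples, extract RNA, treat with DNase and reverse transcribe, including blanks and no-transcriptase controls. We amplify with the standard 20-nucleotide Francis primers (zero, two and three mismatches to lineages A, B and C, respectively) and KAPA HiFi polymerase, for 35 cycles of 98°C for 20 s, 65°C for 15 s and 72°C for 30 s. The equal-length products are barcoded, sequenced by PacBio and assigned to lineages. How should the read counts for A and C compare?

Let's start with what a read represents: a molecule that amplified successfully. Equal transcript numbers give equal counts only if the primers copy each lineage equally well. These primers are normally annealed in the low to mid 50s, so 65°C is stringent even allowing for KAPA's stabilizing buffer. Three mismatches could lower binding stability by several degrees to over ten, depending on their placement, leaving C poorly primed.

Could the reaction rescue C? Proofreading can remove mismatches near a primer's 3′ end, but the primer must bind first. Once copied, C's products carry perfect primer sites, so the penalty does not compound over all 35 cycles. However, A keeps its early lead, and the plateau is unlikely to erase it.

Now suppose C were not transcribing at all. We would see few or no C reads and clean controls, just as we would with failed priming. Blanks and no-transcriptase controls detect contamination and residual DNA, so they cannot separate these cases.

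We should expect A to greatly outnumber C, plausibly by tenfold or more as a rough estimate, with C possibly undetected despite equal expression. To compare their real abundances, we should lower the annealing temperature or use primers covering C, and calibrate against an equal mixture of the three templates.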